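A Western blot is meant to reveal proteins, so antibodies against the sugar-bearing lipid 9-O-acetyl-GD3 might be expected to leave it blank. Yet they detect many bands in pre-B leukaemia extracts. Proteins probably carry similar sugars, and protein-bound acetylated sugar withstands both electrophoresis and transfer.

In general, a procedure expected to eliminate a signal may leave behind the small feature responsible for it. Consider a case from histology.

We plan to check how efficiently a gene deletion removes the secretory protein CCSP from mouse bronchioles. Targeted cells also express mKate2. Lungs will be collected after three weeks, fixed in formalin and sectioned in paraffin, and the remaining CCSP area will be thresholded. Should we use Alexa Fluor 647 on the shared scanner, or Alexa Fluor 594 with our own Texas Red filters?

The second choice relies on preparation having emptied a channel. Embedding corresponds to blotting, and the reporter to the persistent sugar, although the chemistry is unrelated. Since Texas Red filters pass light from both reporter and dye, successfully targeted cells could appear to retain CCSP, and a good deletion would be judged poor.

Native mKate2 fluorescence can survive formalin, paraffin and dewaxing, so choose Alexa Fluor 647, excited near 640 nm. Beforehand, scan DAPI-only sections from reporter-positive and reporter-negative lungs at identical settings. Use them to set the threshold, confirming that the reporter alone contributes almost no area, and check antibody specificity on reporter-negative tissue.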